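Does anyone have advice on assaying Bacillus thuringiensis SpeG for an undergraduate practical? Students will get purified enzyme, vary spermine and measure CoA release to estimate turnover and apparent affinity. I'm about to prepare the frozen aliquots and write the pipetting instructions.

Prepare aliquots with and without spermine, and compare them under otherwise identical conditions, starting with acetyl-CoA. Higher turnover and apparent affinity after polyamine pre-incubation are reported for your enzyme, so untreated aliquots alone could understate both.

In staphylococcal SpeG, pre-incubation plus detergent, lower temperature, less enzyme and more acetyl-CoA lifts apparent efficiency over a thousandfold and reduces cooperativity. Which change matters there is unresolved, so don't promise your class that figure. Let your paired comparison decide whether pre-incubation stays, and have students report their conditions and pipetting order.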